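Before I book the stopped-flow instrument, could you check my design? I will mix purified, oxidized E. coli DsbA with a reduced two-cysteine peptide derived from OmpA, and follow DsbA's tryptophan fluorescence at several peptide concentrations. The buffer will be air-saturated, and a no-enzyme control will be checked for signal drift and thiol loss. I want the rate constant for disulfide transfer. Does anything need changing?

Your design is sound. Oxygen complicates matters when DsbA dependence is judged from protein accumulated in growing cells, because OmpA and some other substrates stay substantially oxidized in aerated mutants. Those experiments benefit from a second pair of cultures in completely full tubes.

You are measuring transfer directly with purified components, and your no-enzyme control will reveal any background oxidation. Keep the peptide in excess, fit the traces, and take the second-order constant from the initial linear slope of observed rate against concentration. Book the instrument and run the assay as planned.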